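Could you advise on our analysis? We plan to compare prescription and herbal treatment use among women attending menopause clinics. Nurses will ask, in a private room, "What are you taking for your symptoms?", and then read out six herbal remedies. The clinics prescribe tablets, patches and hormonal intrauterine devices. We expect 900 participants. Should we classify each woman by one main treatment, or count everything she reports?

Before choosing, notice that your two categories get unequal help in being remembered. Things that must be volunteered can go missing, probably most easily when they don't fit the respondent's sense of the question. A woman may not think that she is "taking" a patch or a device. Either analysis could then understate prescriptions and label combined users as herbal-only.

Contraceptive surveys show why prescribed methods can't be assumed safe. Naming each one can double implant and injectable reports. Modern gains can rival traditional gains when everything counts, and tend to exceed them when each woman gets only her most effective method. Those findings are mixed, and their extension to your clinics is a suspicion to test.

Pilot a list naming every treatment, prescribed or herbal, for all participants over the past month. Save volunteered and prompted answers separately, and verify new prescription reports against records. At each stage, calculate prescription-only, herbal-only, both and neither. Then report both analyses, specifying the primary one beforehand. If prescriptions take priority, women using both count only there; if everything counts, add them to both totals.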